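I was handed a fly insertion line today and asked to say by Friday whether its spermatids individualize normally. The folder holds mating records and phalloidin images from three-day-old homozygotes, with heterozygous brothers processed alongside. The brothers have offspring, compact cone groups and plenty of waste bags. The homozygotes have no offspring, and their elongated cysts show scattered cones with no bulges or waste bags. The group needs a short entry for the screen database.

The usual approach is to judge from fertility and phalloidin, and its weakness is that it misses defects. Successful cysts can keep a male fertile while their neighbors fail, and tidy cones can travel without wrapping spermatids or stripping their cytoplasm. If I were about to call this line normal, I would need electron microscopy of mature cysts, with enclosure and clearance scored separately.

But these homozygotes have scattered cones, no bulges and no progeny. There is no reassuring result here for a defect to hide behind. The brothers stained well in the same batch, so I have no reason to blame the preparation. Sectioning would not change my answer.

I will go ahead with the ordinary scoring. For each male I will count intact and scattered cone groups, bulges and waste bags, then tabulate them beside the controls and mating records. The entry will read, "Homozygous males are sterile, and individualization is defective." I will make no claim of a direct role, since an earlier developmental fault could give the same picture.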